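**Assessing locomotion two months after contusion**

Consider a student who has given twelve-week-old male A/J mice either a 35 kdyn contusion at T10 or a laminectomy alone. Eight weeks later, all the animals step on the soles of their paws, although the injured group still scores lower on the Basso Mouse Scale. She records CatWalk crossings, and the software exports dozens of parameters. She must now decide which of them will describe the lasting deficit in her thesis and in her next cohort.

A useful outcome must separate injured animals from healthy animals of the same strain. The customary coordination measures do this poorly in A/J mice. Even without injury, these mice have a regularity index of roughly 50%, far below the conventional 95–100%, together with abnormal print positions and short strides. Mild contusion may add little, and the student could mistake this for recovery.

**Select by strain first.** In A/J mice, the primary outcome should be girdle support, meaning stance on the forepaw pair alone or the hindpaw pair alone. Four-paw support is secondary. Both can reflect altered weight distribution when step order is already disorganized. Other strains call for other candidates: diagonal support, print position and regularity index in BALB/c, or print position and hindpaw base of support in C57BL/6.

**Calculate the outcome.** For each paw combination, use:

Support (%) = 100 × time on that combination / total time analyzed.

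Each mouse contributes its mean from three or more uninterrupted crossings.

**Pilot at the intended endpoint.** The present cohort can serve this purpose. Measures that look alike in shams and injured mice are demoted. The local standard deviation and group difference then give the next cohort's size, about 16 × (SD/difference)² per group for 80% power at two-sided α = 0.05.

**Compare with concurrent shams.** Controls must also be A/J, and tests should allow for a shift in either direction.

**Check the interpretation.** Slow walking increases multi-paw support, so the comparison should be repeated with adjustment for speed. Unchanged gait values alongside depressed Basso scores suggest an insensitive outcome.

The evidence behind these rankings is limited, and local confirmation is especially important for females or earlier time points. Gait analysis also depends on plantar stepping, which A/J mice are unlikely to regain after contusions of around 60 kdyn.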